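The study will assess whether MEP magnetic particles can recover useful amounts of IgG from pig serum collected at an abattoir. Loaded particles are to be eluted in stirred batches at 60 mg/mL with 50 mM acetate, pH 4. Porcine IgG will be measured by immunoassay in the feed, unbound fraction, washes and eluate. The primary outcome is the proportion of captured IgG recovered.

The proposed eluent is very dilute for so thick a slurry, and could make a useful adsorbent appear poor. Further acidification may not help. We will therefore hold pH at 4 and compare 0.05, 0.1, 0.5 and 1 M acetate at both 20 and 60 mg/mL, reporting eluted/(feed − unbound − wash) IgG alongside gel purity. With 0.5 M, we provisionally expect about three quarters and one half, respectively. These expectations need checking, since they concern rabbit antibody and laboratories disagree. Because stronger acetate sacrifices purity, we will select the weakest that meets our yield requirement.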